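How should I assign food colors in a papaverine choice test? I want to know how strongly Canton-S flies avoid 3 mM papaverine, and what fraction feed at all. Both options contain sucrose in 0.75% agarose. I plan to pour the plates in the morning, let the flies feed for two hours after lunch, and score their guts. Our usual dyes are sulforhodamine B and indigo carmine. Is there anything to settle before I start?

Keep papaverine in the red food throughout. You would normally swap dyes to cancel dye preference, but papaverine reduces the visibility of indigo carmine over time. If the papaverine food is blue, flies that ate only that food can appear empty, and flies that sampled both can appear purely red. You then overestimate avoidance, underestimate feeding and may discard good plates. Averaging the two orientations still leaves half the error.

1. Make every test plate with 0.5 mg/mL sulforhodamine B in the papaverine food and 0.25 mg/mL indigo carmine in the plain sucrose. Alternate the food positions, keeping the same colors for all groups.
2. Run separate plates of red sucrose against blue sucrose. These reveal any dye preference, which a fixed assignment does not cancel.
3. Prepare each dye in food with and without 3 mM papaverine, leaving out the flies. Compare the colors when fresh and after the morning's storage plus two hours. Do this at the highest dose of any unfamiliar compound before swapping dyes, and keep a dye that fades out of that compound's food.
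4. Feed each dyed food alone and dissect the guts to confirm that you can detect it. A faint gut may simply mean a small meal, so read these alongside the fly-free samples.
5. Calculate preference as (red − blue)/(red + blue + purple). A negative value means avoidance. Report participation separately as colored flies divided by all flies, and require at least 50% on each plate.

If you have pilot plates with papaverine in blue, regard their avoidance as probably inflated and their participation as a minimum, and leave them out of your estimates.

This advice rests on a qualitative observation under conditions much like yours. The speed, extent and mechanism of the fading are not established, so there is no correction factor, and steps 3 and 4 are sensible precautions.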